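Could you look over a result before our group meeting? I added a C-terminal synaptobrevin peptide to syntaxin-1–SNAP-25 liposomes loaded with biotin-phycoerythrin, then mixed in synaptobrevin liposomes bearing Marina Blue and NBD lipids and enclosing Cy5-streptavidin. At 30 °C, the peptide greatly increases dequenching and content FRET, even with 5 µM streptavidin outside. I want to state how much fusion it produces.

Such traces arise from dye dilution and probe binding, so their heights reflect probe placement as well as fusion. Peptide-stimulated signals can shrink markedly when that placement is reversed, even with leakage blocked. Prepare a second pair, giving the syntaxin-1–SNAP-25 liposomes the dyes and Cy5-streptavidin and the synaptobrevin liposomes the phycoerythrin. Check that size, lipid concentration, protein content and probe spectra match the first pair. Then test both simultaneously over independent preparations and show both. If the gap exceeds preparation scatter, state no fusion extent from either trace or their mean.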